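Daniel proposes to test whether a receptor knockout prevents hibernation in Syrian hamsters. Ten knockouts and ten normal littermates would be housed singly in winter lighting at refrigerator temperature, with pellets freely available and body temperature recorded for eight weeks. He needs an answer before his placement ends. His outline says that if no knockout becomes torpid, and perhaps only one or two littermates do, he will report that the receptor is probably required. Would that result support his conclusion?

It would not. Syrian hamsters need about three months to hibernate under cold and short days alone, so Daniel would be stopping before most normal animals had begun. Knockouts that stay warm tell him very little while their littermates are also staying warm.

His deadline need not rule out the experiment. When three weeks of cold and short days are followed by stepped food restriction, almost all animals enter about ten days into rationing, regardless of sex. Food shortage is the probable reason, though stock, body weight and housing could also play a part. The timing comes from one outbred stock, so he should first pilot the complete schedule in normal animals from his line.

1. Agree with the veterinary staff when to warm and refeed an animal, as a failed arousal can be fatal.
2. Hold the hamsters at 5 °C with 8 hours of light a day for three weeks, and keep those settings throughout.
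3. Use animals of about 115–135 g at the start of rationing. Those over 140 g often do not hibernate normally.
4. Offer 10 g of pellets on day one, 5 g on day two and 3 g on each later day.
5. Leave a randomly allocated, weight-matched group on unlimited pellets of the same kind.
6. Record core temperature every 90 minutes for three to four weeks from day one. Count entry and repeated spontaneous rewarming separately, since an animal may manage the first without the second.

If rationed animals start sooner, the trigger is confirmed. If both groups start equally early, his animals or housing are implicated. If neither starts, the schedule has not transferred.

Should the receptor question concern spontaneous onset, or be confounded by underfeeding, he must keep normal feeding and arrange for someone to record well beyond three months. Otherwise, he should run the genotype comparison on the restricted schedule once normal animals enter early and continue cycling.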